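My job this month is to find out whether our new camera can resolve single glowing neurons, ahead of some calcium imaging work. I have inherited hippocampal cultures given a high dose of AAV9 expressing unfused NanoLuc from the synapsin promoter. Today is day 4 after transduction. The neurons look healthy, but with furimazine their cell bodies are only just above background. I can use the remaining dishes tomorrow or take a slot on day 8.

Is there any reason not to wait? There would be if these cells were overexpressing Orange CaMBI 110. That sensor can form puncta within about five days of a heavy transduction, and the affected neurons keep their fluorescence while giving little bioluminescence and no stimulus response. With it, I would aim for day 4 and examine the fluorescence before allowing extra time.

My construct, however, is NanoLuc alone. The early deadline belongs to that particular calcium sensor, and sharing its vector, promoter and substrate does not transfer the deadline to my dishes. AAV expression normally keeps rising beyond the fourth day, so the ordinary explanation for my weak signal, too little enzyme so far, is the sensible one.

I will take day 8 and keep feeding the cultures as usual. On the day, I will check their health, add fresh furimazine and image through a high-aperture objective with no emission filter. Comparing cell bodies with nearby empty regions over several exposure times will tell me what the camera can resolve.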